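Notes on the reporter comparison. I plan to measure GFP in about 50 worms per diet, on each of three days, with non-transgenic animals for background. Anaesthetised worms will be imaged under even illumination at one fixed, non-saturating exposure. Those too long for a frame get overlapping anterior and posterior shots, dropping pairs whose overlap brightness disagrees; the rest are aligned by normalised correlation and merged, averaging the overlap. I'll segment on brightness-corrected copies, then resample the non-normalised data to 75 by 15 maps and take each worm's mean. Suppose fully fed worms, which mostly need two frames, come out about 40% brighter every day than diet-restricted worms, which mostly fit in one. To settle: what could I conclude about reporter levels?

My first concern is that stitching tracks diet, so any intensity error from merging would look biological. But the overlap is averaged, so nothing is counted twice, and illumination and exposure are the same throughout. Normalised correlation only finds the alignment, and the brightness-corrected copies only supply outlines. The measured values remain untouched. Bleaching from a second exposure should be slight and would dim the fed worms, working against the result.

Could dropping mismatched pairs select bright animals? It mainly removes worms that moved or shifted focus. To create a 40% difference, rejection would have to be both common and strongly biased against dim worms, which seems unlikely under anaesthesia.

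Then I consider size. Taking a mean removes the advantage of a larger projected area, but a thicker worm puts more tissue beneath each widefield pixel. Explaining the whole difference that way would require fed worms to be about 40% thicker, with fluorescence collected fully through their depth. My rough expectation for moderate restriction is 10 to 25%, so thickness could contribute, and widths from the existing outlines would show how much. Either way, the additional signal comes from real GFP once each diet's non-transgenic background is subtracted.

I would conclude that fully fed worms reproducibly carry more reporter, with about 40% higher mean fluorescence, and that stitching does not explain it. I would report that as signal per projected area, correcting for width before making any claim about concentration per unit of tissue.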